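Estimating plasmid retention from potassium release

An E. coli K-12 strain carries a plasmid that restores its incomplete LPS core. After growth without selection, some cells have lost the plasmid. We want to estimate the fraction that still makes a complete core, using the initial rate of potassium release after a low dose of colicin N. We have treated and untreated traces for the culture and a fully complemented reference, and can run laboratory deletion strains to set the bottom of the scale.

Each trace combines drift with release from responding cells. Zero it at addition and subtract its untreated partner. If the two cell types contribute independently, the corrected slope is S = fP + (1 − f)N, where f is the complete-core fraction, P the positive slope and N the receptor-free slope. Hence f = (S − N)/(P − N).

Everything depends on N. A missing transferase prevents sugar attachment, but a missing precursor supplier may leave a fraction r of the receptor. With about a million LPS molecules per cell and 100 colicin molecules, receptors outnumber colicin by 10,000r. Even a hypothetical r of 0.01 gives a hundredfold excess. This plausibly explains why ΔgalU responds almost like wild type, although r needs measuring. Using ΔgalU for N shrinks the denominator towards zero and can make f negative.

Therefore use the transferase deletion ΔwaaF, or ΔwaaG in short runs. Growth can rank efflux too high or too low, so require matching treated and untreated traces in three independent runs, for the plasmid-free host as well. Finally, check the assumed linearity with known mixtures.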